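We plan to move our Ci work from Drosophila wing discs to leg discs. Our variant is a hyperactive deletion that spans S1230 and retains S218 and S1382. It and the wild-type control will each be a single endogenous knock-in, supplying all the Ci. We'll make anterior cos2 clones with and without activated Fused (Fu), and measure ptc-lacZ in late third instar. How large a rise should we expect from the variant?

Overexpression would be the usual concern with a hyperactive protein, but your matched knock-ins take care of that.

I'd look instead at the pairing of a target that lacks some regulatory sites with a background that lacks a regulator. Taking a protein away removes all its contributions, including any help that the altered target has come to depend on. The response may then differ in direction as well as size.

Your deletion takes out the Fu site S1230, and your clones take out Cos2. In wing discs, Cos2 probably helps Fu work through an incomplete set of sites. I therefore suspect that you will see no rise, or a fall, and might wrongly decide that Fu cannot activate this variant. The wing evidence is limited and the inhibition is unexplained, so its extension to legs needs testing.

The wing rule is that, without Cos2, Fu strongly stimulates Ci with intact sites, but fails to stimulate, and often inhibits, Ci missing a cluster. This includes hyperactive deletions that respond strongly with Cos2 present, so predict from the site you lost as well as the two you kept. To check in legs, express activated Fu in smo clones and in smo cos2 clones, each with a matching no-Fu baseline. Normalize to wild-type leg borders from the same experiment, and test the differences two-sided. Confirm that wild-type Ci rises without Cos2. If the wing pattern carries over, your variant should stay level or drop in that background, whatever it gains when Cos2 is there.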